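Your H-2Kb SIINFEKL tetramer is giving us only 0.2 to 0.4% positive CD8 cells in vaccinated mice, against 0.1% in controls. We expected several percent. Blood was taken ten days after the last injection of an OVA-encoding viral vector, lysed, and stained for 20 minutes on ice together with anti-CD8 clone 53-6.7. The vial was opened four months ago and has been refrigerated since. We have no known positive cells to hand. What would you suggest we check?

I'd first restain under warmer conditions alongside a peptide restimulation, because the main question is whether the tetramer is missing cells or the response is really small. Twenty minutes on ice can understain, although a weak response is at least as plausible if your few positive cells are bright and well separated.

Try the tetramer alone for 30 minutes at room temperature in the dark, at half, one and two times your current concentration, then add antibodies for 20 minutes on ice. Spin the vial first to remove aggregates, and stain unfixed cells. Pretreatment with 50 nM dasatinib for 30 minutes at 37°C can improve dim staining by limiting TCR internalisation. Clone 53-6.7 generally enhances Kb tetramer binding, so it is unlikely to be the cause, though KT15 is useful if background rises. Gate on live CD8 singlets and collect at least 20,000.

In parallel, stimulate blood cells or splenocytes with 1 µg/ml SIINFEKL for five hours with brefeldin A and stain for interferon gamma, including unstimulated and PMA/ionomycin controls. An overnight ELISpot also works. Neither needs known positive cells.

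If both readouts are low, look at the vaccination. Confirm that the mice carry H-2Kb (C57BL/6 do, BALB/c do not), then check vector titre and OVA expression. If you gave the same vector repeatedly, anti-vector immunity may have blunted the boosts, so try a different vector for boosting. If yours is Ad5, any earlier Ad5 injection, even empty vector, can also weaken or abolish CD8 priming. This varies between labs, so if your mice had one, check by comparing them with mice given buffer before the vaccine. Day ten is normally a reasonable time to sample.

If the peptide response is strong but tetramer staining stays low, suspect the vial. Four months refrigerated is usually fine, but freezing against the back of the fridge or prolonged light exposure can damage it. Send us the lot number and your plots so we can look into it, and compare a fresh vial on the same cells. OT-I splenocytes from a neighbouring lab would be the best positive control, and spare cells can be frozen for future runs.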